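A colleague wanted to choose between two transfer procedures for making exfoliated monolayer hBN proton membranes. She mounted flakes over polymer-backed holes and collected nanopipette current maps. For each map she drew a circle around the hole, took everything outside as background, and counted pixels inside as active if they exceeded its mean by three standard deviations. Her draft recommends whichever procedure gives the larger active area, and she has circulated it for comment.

The ranking depends on what lies outside those circles. Wrinkles there may conduct even though the substrate is sound, because protons can pass through the monolayer and along the space beneath a ridge to a hole. A few such pixels can raise the background mean and, especially, its standard deviation. The threshold then climbs and hides weak activity inside the circle. A procedure that leaves more connected wrinkles could lose for that reason alone.

She should obtain atomic force height and adhesion images of the devices with their polymer already applied, wide enough to show adjacent holes. After aligning these with the currents, she should follow every active line outside the circle. Those running along ridges to any hole belong in their own category of likely transport. Those without a connection need checking for leaks or damage. She can then recalculate each threshold from flat supported pixels away from ridges and rims, and recount.

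This conduction is thinly documented, and its attribution to trapped water is unconfirmed. Her ranking may survive, but the recommendation should wait for the recount.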